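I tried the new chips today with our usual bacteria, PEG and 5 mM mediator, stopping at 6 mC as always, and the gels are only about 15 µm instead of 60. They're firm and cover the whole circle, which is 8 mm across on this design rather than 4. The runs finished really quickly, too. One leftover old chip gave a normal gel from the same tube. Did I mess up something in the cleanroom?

No, your chips sound fine. Doubling the diameter gives four times the area, so the same 6 mC makes a gel a quarter as thick, exactly your drop from 60 to 15 µm. Stop at 24 mC on the new design.

The quick runs fit too. A larger electrode draws proportionally more current and reaches 6 mC much sooner. Firm gels covering the whole circle suggest a working surface, and your old chip shows that the mix was good.

For the next run:

- Expect 24 mC to take roughly as long as 6 mC did on the old chips. Make sure the potentiostat's range allows about four times the current.
- Keep the liquid at least as deep as before. If the well widened with the electrode, that means about four times the volume.
- Measure thickness at the center and near the edge of the first gel. If it's slightly off 60 µm, adjust the charge proportionally. If the run is unexpectedly slow or gives a compliance warning, use a larger counter electrode.

It's worth writing the protocol as about 48 mC/cm² of exposed electrode, so that it carries over to the next design.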